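I could easily have taken the program reporting the most variants in a plant family for the most sensitive. My reading says otherwise: a caller can invent variants at unvarying sites despite a severe quality cutoff, probably by overlooking base qualities. Checking only real markers hides the excess.

Crystal screens have a related weakness. They infer binding from departures from an average map, so enzyme loops left mobile without a cofactor register as hits, even with no compound added. The mechanisms differ, but both analyses promote ordinary discrepancies into discoveries.

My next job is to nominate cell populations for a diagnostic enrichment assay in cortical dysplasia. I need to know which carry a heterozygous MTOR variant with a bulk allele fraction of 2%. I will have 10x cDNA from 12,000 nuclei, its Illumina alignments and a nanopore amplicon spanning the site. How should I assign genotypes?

Again I would be picking exceptions from a large unchanged background, where a little noise goes a long way. Noncarrier nuclei are my unvarying sites and empty crystals. Spurious molecules, possibly chimeric or wrongly tagged, would be my false hits. Barcode matching plus consensus can leave a severalfold excess of mutants, so I might recommend enriching cells that lack the variant.

I have no equivalent of a cofactor to quiet the sample, but I do have a second record of its molecules. Besides permissive, barcode-only calls, I will make strict calls from barcode and unique molecular identifier pairs present in the Illumina MTOR data, checking both against roughly 2–4% mutant. Nominations will come from strict calls, with permissive ones used only for expression within those populations. Because labs disagree over microglia, any that stay mutant will need DNA testing before I strike them off.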